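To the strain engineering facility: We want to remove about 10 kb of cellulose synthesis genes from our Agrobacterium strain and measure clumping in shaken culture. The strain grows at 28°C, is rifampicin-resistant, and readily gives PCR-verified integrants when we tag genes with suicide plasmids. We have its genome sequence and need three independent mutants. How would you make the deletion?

Any deletion made with a short-lived donor relies on the host recombining it before it vanishes. Where the host fails to do so, nothing downstream can help. Some Agrobacterium strains give no crossovers, for unknown reasons, despite extensive screening, and they call for a replicating donor with separate colours marking cassette and backbone.

Your gene tagging, however, uses that very crossover, and PCR shows that the colonies are true integrants. We would therefore use conventional unmarked exchange.

We will join the two 1 kb flanks in a non-replicating sacB vector, select integrants with your usual marker, and confirm a junction. We will then grow three separate integrants without antibiotics and plate on sucrose. Since the second crossover can also restore the parent, we will identify one deletion from each culture with primers outside both arms.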